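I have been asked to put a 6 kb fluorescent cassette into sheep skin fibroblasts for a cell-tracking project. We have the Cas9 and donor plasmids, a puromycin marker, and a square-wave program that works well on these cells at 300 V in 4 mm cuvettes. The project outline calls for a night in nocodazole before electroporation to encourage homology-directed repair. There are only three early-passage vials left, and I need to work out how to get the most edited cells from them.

A voltage that has been optimized on growing cells describes only cells in that state. Overnight nocodazole can make fibroblasts so sensitive that their usual pulse kills most of them, perhaps through microtubule loss or mitotic stress. Our 300 V therefore needs rechecking before I risk these vials.

If I keep the arrest, I will do the following.

1. I will add 0.7 µg/ml nocodazole 15 hours before harvest, since longer exposure costs viability and shorter exposure can leave fewer cells after selection.
2. I will suspend two million cells in 250 µl Opti-MEM with 20 µg of ethanol-washed plasmid, prepared at about 2 µg/µl.
3. I will pulse arrested samples at 225, 250 and 300 V, using two 10 ms square pulses 10 seconds apart. My best guess is 250 V, which should spare most cells.
4. The next day, I will divide each live count by that of an equally seeded, arrested, unpulsed control, and choose the voltage giving the most live transfected cells.

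The arrest may not be worth keeping, though, because it improves knock-in only slightly. Putting the drug in the cuvette with untreated cells may give roughly four times the drug-free rate. For that arm, I will include 7 µl of 2.5 mg/ml stock in 250 µl total, making 70 µg/ml, deliberately 100 times the culture dose. I will use our normal program, plate without drug and change the medium after 15–18 hours. A matched cuvette will get 7 µl of DMSO.

These expectations rest on apparent knock-in in one mouse reporter line, and results elsewhere are mixed, so I will test sheep cells from one vial first. After about ten days, I will compare the arms and confirm integration by PCR and sequencing across both junctions, because puromycin resistance can persist without correct insertion.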